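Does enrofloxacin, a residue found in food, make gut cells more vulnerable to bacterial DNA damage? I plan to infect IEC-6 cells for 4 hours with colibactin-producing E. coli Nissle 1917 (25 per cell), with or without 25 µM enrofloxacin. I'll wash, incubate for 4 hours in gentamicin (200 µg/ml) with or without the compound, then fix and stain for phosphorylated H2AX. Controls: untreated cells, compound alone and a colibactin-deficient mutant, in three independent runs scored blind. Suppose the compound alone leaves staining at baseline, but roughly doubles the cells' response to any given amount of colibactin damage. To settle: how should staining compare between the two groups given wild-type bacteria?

Enrofloxacin shares the medium with your bacteria as well as your cells, and it is a fluoroquinolone antibiotic. At 25 µM you have about 9 µg/ml, roughly a hundred times or more the concentration that inhibits susceptible E. coli such as Nissle. Serum binding will not close that gap, so growth should stop quickly and most bacteria should die early in the infection.

Colibactin is unstable, and its delivery requires live bacteria in close contact with the cells. Without the drug, your inoculum will multiply and deliver it for four hours. With the drug, you get at most a brief exposure. Halving the dose would cancel a twofold sensitization, and the loss here should be far greater.

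Could material from dying bacteria make up the signal? That is unlikely, since lysates do not reproduce colibactin damage, and your mutant with enrofloxacin would reveal any nonspecific staining. The wash and gentamicin come too late to equalize the doses.

Expect the wild-type group with enrofloxacin to stain much less than the one without it, probably near the mutant baseline, even though its cells are more vulnerable. To see the sensitization, infect both groups without enrofloxacin, wash, and add it only during the gentamicin incubation, checking that viable counts match at the end of infection. You should then see up to roughly twice the response above baseline, provided the drug can act after the damage has been delivered.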